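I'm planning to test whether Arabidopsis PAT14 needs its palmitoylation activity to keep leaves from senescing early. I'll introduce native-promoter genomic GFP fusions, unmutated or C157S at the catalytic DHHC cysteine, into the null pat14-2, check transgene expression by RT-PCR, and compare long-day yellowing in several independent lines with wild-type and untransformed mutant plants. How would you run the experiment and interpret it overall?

Imagine that we finish with the unmutated fusion rescuing, C157S failing and RT-PCR looking fine, yet our conclusion is wrong. The step we couldn't see lies between transcript and working protein: C157S might be degraded or stranded in the ER, so the plants would yellow for lack of properly placed PAT14.

How likely is that? Because we are using the native promoter, a large drop in abundance could matter, but a modest one probably wouldn't abolish rescue across several lines. Cysteine to serine is a small change, and this cysteine is the acyl-carrying nucleophile, distinct from the cysteines that hold the structural zinc ions. Such substitutions generally leave DHHC enzymes folded but inactive. Severe loss or mistargeting is therefore unlikely, and our GFP tag lets us check directly. The other concern, that GFP itself disables the enzyme, is answered if the unmutated fusion rescues.

We would select several independent lines per construct, confirm the homozygous pat14-2 background, and use RT-PCR primers that distinguish the transgene from any residual mutant transcript. We would then compare GFP brightness and punctate localisation at identical settings, ideally in leaves before yellowing, adding an anti-GFP blot if the signals are weak or unequal. All genotypes would grow together under long days, and we would follow yellowing and chlorophyll at matched leaf positions and ages, noting bolting time.

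We should expect the unmutated fusion to restore wild-type timing while C157S lines senesce early, like the untransformed mutant. With comparable protein and localisation, that supports the conclusion that PAT14 needs its palmitoylation activity to prevent premature senescence, although it doesn't identify the substrates. Full rescue by C157S would instead suggest a role independent of that catalytic cysteine, once we had rechecked the sequence and genotype. The design is sound to run as planned.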